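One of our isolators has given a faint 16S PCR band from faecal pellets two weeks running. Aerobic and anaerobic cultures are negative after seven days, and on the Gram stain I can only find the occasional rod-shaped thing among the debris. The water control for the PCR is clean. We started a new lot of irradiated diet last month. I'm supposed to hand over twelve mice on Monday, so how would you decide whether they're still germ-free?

My best bet is that they are still germ-free and you are detecting dead bacteria from the new diet. Irradiation leaves amplifiable DNA and stainable cells behind, which fits the timing, faint band and occasional rod. Next most likely is DNA from the extraction reagents, which a PCR water control does not test. A live organism that resists culture is least likely, but needs excluding before handover.

Today, run 16S qPCR on fresh pellets from every cage involved, alongside the new diet, the old lot if available, a full extraction blank and known germ-free pellets. Use equal sample weights, include diluted conventional faecal DNA as a positive control, and spike one sample to check for inhibition. Pellets from another isolator on the same lot are especially useful. A coloniser usually reaches levels orders of magnitude above background, whereas dietary carryover stays low and similar between cages. If the blank matches your samples, repeat with fresh reagents.

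Gram stain a slurry of the diet too, looking for the same rods. If you can spare a mouse, test its caecal contents by stain, qPCR and anaerobic culture. Abundant, uniform or dividing cells would be worrying. A large caecum does not clear them, because it can persist with a single coloniser.

I would release the mice on Monday if the signal is low and accounted for by diet or blank, stains remain sparse and cultures, including a fungal plate, remain negative. Tell the recipient what you found, and freeze pellets at transfer so that you have a baseline.

If the signal is high, rising or unexplained, or you cannot get these checks done, delay. Sequence the faecal and diet products, and put one cage on the old lot or an autoclaved diet for a week. A signal that follows the food is reassuring, especially if it includes plant chloroplast sequences. One persistent, dominant organism means treating the isolator as contaminated.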